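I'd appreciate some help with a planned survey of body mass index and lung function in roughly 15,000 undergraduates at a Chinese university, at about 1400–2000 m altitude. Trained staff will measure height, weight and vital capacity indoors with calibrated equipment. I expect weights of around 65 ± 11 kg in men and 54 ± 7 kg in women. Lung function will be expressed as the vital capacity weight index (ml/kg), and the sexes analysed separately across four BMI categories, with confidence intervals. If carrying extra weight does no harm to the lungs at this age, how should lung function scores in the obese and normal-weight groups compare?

Let's follow the air. It starts in lungs whose size depends mainly on height, sex and age. On exhalation, the residual volume stays behind, and a little may leak or shrink on cooling. Trained staff and calibrated equipment should keep those errors small, and altitude affects both groups alike. So far, harmless extra weight gives us similar millilitres at similar heights.

Then we divide by kilograms, the same weight that defines our BMI groups. Fat enlarges the denominator without adding lung. As a rough illustration, two equally tall men who each exhale 4,200 ml score 67 ml/kg at 63 kg and 47 ml/kg at 90 kg. Two women exhaling 3,000 ml score 57 at 53 kg and 40 at 75 kg. Equal scores would require over 40% more vital capacity in the heavier person, far beyond what extra muscle could supply.

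So even with no harm, we expect the obese group to score roughly 25–30% lower in both sexes, with a steady decline across BMI categories and narrow confidence intervals. That gap would not demonstrate impairment. To test for harm, we should compare vital capacity in millilitres, adjusted for height and age within each sex, or use percent predicted.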